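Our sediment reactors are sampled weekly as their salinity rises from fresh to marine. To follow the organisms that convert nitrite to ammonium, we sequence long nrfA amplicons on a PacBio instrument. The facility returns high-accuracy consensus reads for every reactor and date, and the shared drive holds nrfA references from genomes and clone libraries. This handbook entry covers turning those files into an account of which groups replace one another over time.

Long, accurate reads still need labels that follow the gene's history. Close relatives in the nrfA tree can belong to different phyla, while a single genus can carry distant versions. A classifier given ordinary lineages may therefore divide its votes and stop at Bacteria, however good the read.

1. Align the reference proteins with members of the published clades and build a tree. Give each gene copy its own clade label, because copies in one genome can differ. Leave ambiguous copies unassigned.
2. Retain clone sequences that sit inside a clade, filling empty ranks with placeholders. Sediment organisms may have no closer cultured match.
3. Write the clade into all ranks, as in `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. This is the decisive change, because neighbors from different phyla now support the same top rank. It also stops two clades within one genus from merging into a single time course.
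4. Form OTUs with OptiClust, initially at 97%. Greedy clustering around abundant reads can swallow distinct variants, which blurs both identities and community shifts.
5. Run classify.seqs in mothur on one representative per OTU. Begin at 50% bootstrap support, remembering that this is a lenient setting and says nothing directly about percent identity.
6. Withhold some references and classify them to estimate errors and settle the cutoff. The benefit for long reads is not well tested, and extra assignments could be wrong.
7. Repeat the classification with the prefixes removed and nothing else changed. The share assigned at each rank shows what relabeling contributed.
8. Compare communities using all OTUs and about ten separate rarefactions, allowing for repeated sampling of each reactor. A short list of dominant OTUs can miss changes, and a single draw can mislead.
9. Plot groups by clade and deepest supported taxon. Verify the main risers and fallers on the tree, since the conclusions rest on them.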